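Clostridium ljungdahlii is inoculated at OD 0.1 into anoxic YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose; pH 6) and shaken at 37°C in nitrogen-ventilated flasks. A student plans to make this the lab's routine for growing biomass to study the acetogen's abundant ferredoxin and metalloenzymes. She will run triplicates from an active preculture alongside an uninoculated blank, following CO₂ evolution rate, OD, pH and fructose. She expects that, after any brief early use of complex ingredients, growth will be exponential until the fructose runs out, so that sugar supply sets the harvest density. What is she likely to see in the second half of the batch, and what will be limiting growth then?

If sugar sets the harvest density, OD and CO₂ evolution should climb exponentially together, with CO₂ evolution dropping sharply as fructose disappears. However, a culture restricted by something else could also finish its sugar eventually, so the medium needs checking against demand.

The fructose is about 28 mM, enough for roughly 1 g of dry cells per litre. With 26 g of yeast extract and tryptone, amino nitrogen and phosphorus should be ample, and cysteine supplies sulfur.

Acid is a more serious concern, since up to about 80 mM acetate could form. The peptides provide some buffering, but pH should fall and may slow the final stage. Nitrogen ventilation also strips CO₂, the acetogen's electron acceptor. Fructose breakdown generates it inside the cells, though, so that shortage should be worst at low density and is a weaker explanation for a late slowdown.

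The recipe contains no added metals, and deionised water supplies essentially none. Assuming a few tens of micrograms of iron per gram of complex ingredients gives around 0.5–1 mg per litre, not all necessarily available. Cells rich in ferredoxin, hydrogenases, CO dehydrogenase and pyruvate:ferredoxin oxidoreductase could plausibly need 1 mg or more per gram. Supply is therefore at or below estimated demand, and iron could run short in the last doubling or two, when most of the sugar is still present. Existing enzymes would keep working, but total catalytic capacity would stop expanding.

I therefore expect CO₂ evolution to flatten or sag in the second half, with OD rising roughly linearly and fructose still being consumed. Iron is the likeliest limit, with acidity possibly adding to it later. This remains an estimate, and her measurements would reveal the slowdown without identifying its cause, since pH would fall either way. It matters for her purpose because iron-starved cells may be depleted of the very proteins she wants.

Before adopting the routine, she should run the planned triplicates alongside otherwise identical flasks given about 50–100 µM ferrous sulfate from an anoxic stock. If that prolongs exponential growth and brings fructose exhaustion forward, as I expect, the iron-supplemented medium should become the routine.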